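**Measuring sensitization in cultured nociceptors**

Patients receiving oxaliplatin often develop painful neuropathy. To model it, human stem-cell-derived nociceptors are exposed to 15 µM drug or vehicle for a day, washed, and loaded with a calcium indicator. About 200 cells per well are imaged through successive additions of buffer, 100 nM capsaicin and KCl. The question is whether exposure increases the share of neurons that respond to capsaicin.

A negative control estimates noise only while cells remain unresponsive to it. Oxaliplatin-treated neurons can respond mechanically to buffer delivery, even after washout. A conventional threshold then moves into the range of real responses, and sensitization may vanish or appear reversed. Percentiles offer no escape, since the 99th falls among real signals once more than 1% of cells react.

First establish a noise ceiling, C. Pool vehicle-well buffer amplitudes across experiments acquired with identical settings, and place C above their noise but beneath clear capsaicin or KCl responses. Then calculate, from all cells in each well:

`threshold = min(buffer mean + 3 SD, C)`

A neuron is positive when its capsaicin peak, minus the preceding baseline, exceeds this threshold. Report mechanical sensitivity separately as the percentage of buffer amplitudes above C.

The ceiling cannot identify what caused a response during capsaicin delivery, so confirm specificity with a TRPV1 antagonist. Experience is limited to one culture system. Check that noise and responses are distinct, and that modest changes in C preserve the conclusion.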